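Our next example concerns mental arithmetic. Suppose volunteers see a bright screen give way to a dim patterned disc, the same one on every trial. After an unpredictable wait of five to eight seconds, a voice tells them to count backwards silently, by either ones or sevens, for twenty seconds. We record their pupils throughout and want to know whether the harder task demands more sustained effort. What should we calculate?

Your first thought is probably to average a late stretch of the counting period, and that is right. Late averages mislead when different images provoke different brief responses as they appear, as when a motion illusion constricts the pupil within the first second. But our volunteers always see one disc, and its onset transient has passed before they learn their task. We also care only about sustained effort. So subtract the diameter just before the instruction, average a preselected interval, say five to twenty seconds into counting, and compare sevens with ones.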